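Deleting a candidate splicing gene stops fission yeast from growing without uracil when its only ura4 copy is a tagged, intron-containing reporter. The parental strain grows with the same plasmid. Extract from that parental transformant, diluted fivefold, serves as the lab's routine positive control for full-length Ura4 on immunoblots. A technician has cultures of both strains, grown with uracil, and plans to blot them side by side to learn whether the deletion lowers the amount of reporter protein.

**1. When does a reporter chosen on plates mislead on a blot?**

Trouble arises when wild type splices just enough to form colonies but too little to give a visible band. Both strains then look almost blank, however different their growth. That situation calls for a graded set of introns, with a more efficiently spliced one chosen for blotting.

**2. Does that concern apply to these cultures?**

It does not. The parental strain, carrying this very plasmid, makes enough full-length protein to act as a positive control even after dilution. A decrease therefore has room to show, and new constructs would add work without answering anything further. The technician should proceed as planned.

**3. How should the comparison be run and read?**

Load equal amounts of total protein from independent cultures of each strain, probe for the tag, and measure unsaturated bands against a loading control. A weaker full-length band in the deletion means less reporter protein, in agreement with the plates. To attribute that loss to splicing, compare spliced and unspliced RNA from the same construct by RT–PCR.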